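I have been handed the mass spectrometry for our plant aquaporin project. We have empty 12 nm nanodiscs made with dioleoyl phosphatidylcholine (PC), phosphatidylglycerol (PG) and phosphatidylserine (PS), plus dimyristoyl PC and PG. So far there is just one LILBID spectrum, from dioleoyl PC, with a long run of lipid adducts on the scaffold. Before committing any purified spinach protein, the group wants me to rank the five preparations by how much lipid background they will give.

My first instinct is to put PS and PG at the top, since ionic contacts and hydrogen bonds get stronger once water is gone. That argument does not predict what remains on the scaffold in LILBID, however. The scaffold mostly touches tails, which might be the reason, though that explanation is untested.

I should sort by chains instead. I will predict a three-way tie for the dioleoyl samples, at around twenty lipids per monomer by peak width. Dimyristoyl PC belongs close to them, because PC hardly responds to this change of chains. Dimyristoyl PG goes last, at about half. I cannot attribute that drop to length or saturation alone, since both change together.

Before testing the ranking, I need a homogeneous size exclusion peak from each batch. Otherwise a failed assembly could win by appearing to carry little lipid. I will also distrust spectra containing scaffold trimers or tetramers.

I will exchange everything, including some lipid-free scaffold, into 50 mM ammonium acetate near pH 7 and collect negative ions. Once I have turned the laser up enough to see monomers with distinct adducts, I will leave it there.

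For each monomer peak, I will measure the full width at half maximum in daltons, subtract the lipid-free width, and divide by the mass of one lipid. The adduct ladder gives me a cross-check. This number reflects spread, so an actual average would require the centroid shift divided by lipid mass. I will not rank samples one or two lipids apart without support from repeats, especially as my expectations come without error estimates.

My provisional recommendation is dimyristoyl PG. An 8 nm disc should shed a few more lipids, but it may be too tight for an aquaporin tetramer. Either way, we must confirm that the protein still assembles and conducts water in that lipid.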